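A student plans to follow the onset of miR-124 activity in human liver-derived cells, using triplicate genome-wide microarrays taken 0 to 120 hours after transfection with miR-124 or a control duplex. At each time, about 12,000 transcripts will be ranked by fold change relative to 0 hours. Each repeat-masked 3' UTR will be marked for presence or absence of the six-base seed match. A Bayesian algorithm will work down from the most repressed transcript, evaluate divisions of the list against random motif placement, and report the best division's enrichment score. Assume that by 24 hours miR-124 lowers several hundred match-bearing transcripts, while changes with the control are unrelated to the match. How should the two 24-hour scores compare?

miR-124 guides Argonaute to seed matches in 3' UTRs and promotes decay of those transcripts, moving them towards the repressed end of the ranking. The algorithm finds the division at which the frequency of matches differs most convincingly from random placement.

Choosing the best of many divisions will give even a random list a small peak. However, neighbouring divisions contain almost the same transcripts, so they are far from independent tries, and chance peaks typically reach only two or three standard deviations. Both lists also undergo the same search. For a rough comparison, if 20% of UTRs carry the match, the top 500 transcripts should include 100 by chance, give or take 9. Finding 300 there would be an excess of more than 20 standard deviations, which searching cannot manufacture.

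The miR-124 score at 24 hours should therefore be far higher, with its best division near the repressed end, enclosing the several hundred responsive targets. The control score should stay near background, with its best division at no meaningful position.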